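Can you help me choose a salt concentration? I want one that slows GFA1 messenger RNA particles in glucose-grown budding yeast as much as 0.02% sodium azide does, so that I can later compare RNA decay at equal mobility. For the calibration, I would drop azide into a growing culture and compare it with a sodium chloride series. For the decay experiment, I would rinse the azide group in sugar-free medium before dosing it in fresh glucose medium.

Calibrate against the azide treatment you will use for decay. In glucose-grown budding yeast, GFA1 slowing after direct addition of 0.02% is about twice that after a sugar-free wash. Your present calibration would select too much salt, and the groups would not have equal mobility.

Put all samples through your planned rinse, then return them to glucose medium near pH 5.8 at equal density. Give one sample azide for 30 minutes. Start the salt series at 0.4–0.8 M NaCl for 10 minutes, which shrinks cells with little pH change. Give each treatment an untreated control with identical handling and timing.

Film every 0.5 seconds for a minute, fit the effective diffusion coefficient K, and calculate 1 − K(treated)/K(control). Choose the salt concentration whose value matches azide's, extending the series downward if necessary.

Azide after a wash lowers internal pH as well as ATP, so do not describe that group's slowing as purely ATP-dependent. Carry the identical handling into the decay experiment and write it into your methods.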